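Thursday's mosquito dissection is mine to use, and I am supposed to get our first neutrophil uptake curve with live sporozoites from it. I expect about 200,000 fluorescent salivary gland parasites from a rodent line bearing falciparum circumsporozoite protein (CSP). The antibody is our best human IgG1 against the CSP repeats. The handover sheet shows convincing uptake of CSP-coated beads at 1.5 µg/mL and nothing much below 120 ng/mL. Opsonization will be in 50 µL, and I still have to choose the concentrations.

My instinct is to add extra antibody because sporozoites move and shed CSP, but that probably goes the wrong way. Beads can badly undersell a potent antibody, and live parasites may be readily eaten at single-digit ng/mL. The bottom of the bead curve should become my top dose.

I will run duplicates at 125, 25, 5, 1, 0.2 and 0.04 ng/mL. At 10,000 parasites per well, that uses 120,000, leaving enough for no-antibody wells, an Fc-silent control and a top-dose viability check without neutrophils. Uptake wells get 25 minutes with antibody at 37°C, then 10,000 neutrophils, a spin and another 25 minutes.

Is there enough antibody down there? IgG molecules per parasite are roughly 4 × 10⁶ × ng/mL × µL ÷ parasite count. That gives me 100,000 at 5 ng/mL but only 800 at the bottom, so depletion is possible and I must keep volume and count fixed.

The live midpoint is not established. I will shift down if everything is high, or up with viability checks if uptake is still rising, then narrow the spacing.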